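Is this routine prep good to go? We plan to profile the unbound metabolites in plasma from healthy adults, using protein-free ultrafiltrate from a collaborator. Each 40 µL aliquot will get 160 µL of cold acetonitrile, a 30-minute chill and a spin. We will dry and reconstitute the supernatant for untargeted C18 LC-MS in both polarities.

Best answer: Keeping only a supernatant always invites the question of what went down the tube, because anything stuck to the solids reads low. With whole plasma, hydrophobic metabolites probably precipitate along with their carrier proteins. That is the suggested reason why adding formic acid to 1% before acetonitrile improves signal.

For that loss to happen, though, there must be protein to carry things down, and your ultrafiltrate has none. The bound molecules stayed behind during filtration, and your question excludes them anyway. Acid would have no carriers to release anything from.

So yes, run it as written. Add the acetonitrile directly, chill, spin and reconstitute, and report the results as the unbound profile.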